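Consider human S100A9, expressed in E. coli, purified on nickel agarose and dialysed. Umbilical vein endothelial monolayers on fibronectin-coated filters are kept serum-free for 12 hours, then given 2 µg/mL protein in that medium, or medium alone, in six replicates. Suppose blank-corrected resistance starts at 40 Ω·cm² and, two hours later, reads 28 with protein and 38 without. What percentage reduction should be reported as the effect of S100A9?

Your resistance reading mainly reflects how easily ions pass between the cells, so anything that loosens junctions will lower it. If the preparation were inert, you would expect about 38 Ω·cm² in both groups. That small fall from 40 captures handling, temperature drift and continued starvation, and should not be credited to the protein.

The obvious candidate for a false signal is endotoxin, which can survive nickel purification and dialysis and, like S100A9, acts through TLR4. As a rough estimate, 2 µg/mL of such a preparation might bring in anything from under one to a few tens of nanograms per millilitre. That would matter with monocytes or with serum present. However, umbilical vein endothelial cells have little membrane CD14 and depend on soluble CD14, helped by LPS-binding protein, from serum to respond sensitively. Yours have been without serum for 12 hours and are challenged without it. Losing a quarter of their resistance within two hours would probably take far more endotoxin than you are adding, so it is an unlikely explanation. An endotoxin measurement would identify an exceptionally dirty batch.

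Residual imidazole or nickel is also absent from your medium-only control. Dialysis followed by dilution into medium should leave both far below concentrations that acutely disrupt a monolayer, so I would not attribute the drop to them either.

Report a reduction of about 26% relative to the time-matched control, calculated as (38 − 28)/38, for 2 µg/mL recombinant S100A9 at two hours in serum-free medium. You can add that resistance fell 30% from baseline with protein and 5% without, a difference of 25 percentage points. Quoting 30% alone would include the drift that occurred anyway.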